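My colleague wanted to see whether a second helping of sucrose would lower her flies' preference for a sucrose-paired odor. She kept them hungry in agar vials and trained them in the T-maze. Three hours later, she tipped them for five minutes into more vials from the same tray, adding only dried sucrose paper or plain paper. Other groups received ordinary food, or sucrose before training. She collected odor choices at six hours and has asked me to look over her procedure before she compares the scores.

This experiment can mislead when the second helping is served in maze training tubes or alongside a novel odor. Memory then stays intact and may be wrongly called resistant. Her exposure vials, however, were the same kind as the housing, and she added no odor. That problem is absent, and she can make the ordinary comparison. The remaining review is routine.

1. Record the housing conditions. The standard is a 25 ml vial with 3 ml of 1% agar and a filter paper strip, at about 23°C and 60% humidity.
2. Record that the exposure sugar was the training sugar. Sucrose was correct, since arabinose or ordinary food would not be expected to weaken this memory.
3. Check the handling log. Sucrose and plain-paper groups should have run in parallel, with their order alternated between runs, and returned to sugar-free agar until testing. Her five-minute exposure at three hours and test at six hours are suitable.
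4. Score each set as (flies choosing the rewarded odor − flies choosing the other) / total flies. Average two reciprocally trained sets to make one replicate, aiming for at least ten replicates per condition.
5. Confirm that the plain-paper controls score above zero, so that there was a memory to weaken.
6. Compare the sucrose group with those controls, giving the difference and its confidence interval.
7. Examine the satiety groups. Neither five minutes of ordinary food nor sucrose three hours before training should lower the score.

If only sucrose after training lowers performance, she should report reduced memory expression. Choice counts cannot establish erasure, and a learned neural response can persist after re-exposure. The evidence for this effect comes from one laboratory and extends to about a day, so her conclusion should stay with sucrose and the interval she tested. Nothing about her exposure setup calls for a rerun.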